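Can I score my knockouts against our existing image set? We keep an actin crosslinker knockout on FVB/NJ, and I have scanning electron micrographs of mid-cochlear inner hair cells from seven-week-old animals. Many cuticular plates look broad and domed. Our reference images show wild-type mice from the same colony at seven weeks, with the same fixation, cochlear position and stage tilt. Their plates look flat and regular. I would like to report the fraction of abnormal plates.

Best answer: The usual approach is to call any departure from a young adult reference abnormal, and its flaw is that it can count age as damage. In wild-type FVB/NJ mice, inner hair cell plates can enlarge and develop a small knob by about four months, even while hearing remains good. Surface images can confuse this with pathological swelling, so older animals need controls of their own age and sections through doubtful plates. The evidence for that change comes from a single colony.

Your knockouts and reference mice, however, are all seven weeks old. Normal plates are still regular then, as your own images confirm, and there is no age gap to explain the doming. Go ahead with the set you have.

Fix your criteria from the wild-type images, then score coded images without knowing the genotype. For each mouse, divide the number of cells with abnormal plates by the number examined, and compare those fractions between genotypes. Keep a separate tally of fused or disarrayed bundles. You do not need an extra cohort or sections to report this surface difference.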